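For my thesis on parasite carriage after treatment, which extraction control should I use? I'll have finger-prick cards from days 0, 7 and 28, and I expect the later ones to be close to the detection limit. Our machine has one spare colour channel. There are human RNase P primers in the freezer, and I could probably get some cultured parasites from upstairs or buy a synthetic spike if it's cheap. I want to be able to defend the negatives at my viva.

I'd use cultured parasites to make a weak positive card, and put RNase P in the spare channel.

- Dilute counted ring-stage parasites in uninfected blood to about three times your detection limit, then spot and store like your samples. Extract one with every batch, plus a negative card. If the positive fails, repeat the batch's negatives however good RNase P looks. Overnight lysis in hot guanidine thiocyanate, for example, may lose scarce parasite DNA while sparing human DNA, so keep such lysis to one or two hours.
- RNase P shows that each sample yielded amplifiable human DNA. You'll need a matching probe, and limited primers (try 50 to 100 nM) so it doesn't suppress weak parasite signals. Re-extract samples running over three cycles later than usual.
- A synthetic spike measures inhibition better, but can't show that DNA left the paper, so it's my second choice.

Run each participant's three timepoints together, in triplicate. For the viva, establish your 95% detection limit from a diluted card series and report negatives as below that limit.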